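A cell biologist would expect anything restored by a "kinase-dead" enzyme to need no catalysis. However, the K78I mutant of LKB1 restores gene expression in tumour cells lacking that enzyme, probably because it keeps enough activity for this undemanding task.

A movement researcher similarly expects "stop aiming" to remove deliberate strategy from a reaching test. Some probably persists, and when the strategy is large, it inflates apparent unconscious learning. These cases share a logic: a remainder is counted as nothing.

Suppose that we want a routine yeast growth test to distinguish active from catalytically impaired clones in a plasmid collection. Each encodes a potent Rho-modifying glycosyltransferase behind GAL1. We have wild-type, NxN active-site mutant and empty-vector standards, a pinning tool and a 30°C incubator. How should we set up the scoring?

The test depends on turning activities off, and whatever escapes can dominate a sensitive or heavily driven system. Match the parts:

- NxN resembles K78I, since it may be weakened without being dead.
- Glucose repression resembles the instruction, since it may be only partly obeyed.
- Induction resembles the large strategy, since it magnifies a small fraction.

Scoring galactose alone could therefore pass impaired clones as fully active.

Use glucose as a test condition. Wild type can already inhibit there, probably through leak, while galactose can stop even NxN, so equal inhibition doesn't mean that catalysis is irrelevant. Match fresh cultures at OD600 1.0 and plate fivefold dilutions on both sugars, including all three standards. After three to five days, inspect glucose first. Classify clones on whichever plate shows NxN growing and wild type inhibited.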